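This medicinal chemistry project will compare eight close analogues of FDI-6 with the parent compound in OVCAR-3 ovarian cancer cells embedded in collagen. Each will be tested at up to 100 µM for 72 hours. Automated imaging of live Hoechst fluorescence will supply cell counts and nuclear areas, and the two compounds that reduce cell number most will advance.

Rationale. The parent compound, given at 135 µM for three days, leaves about half of 786-O renal carcinoma cells in gels with no nucleus visible by Hoechst. We cannot presume that ovarian cells or analogues behave alike. If they do, a compound could advance merely by making cells uncountable.

Qualification. For vehicle and every compound's top dose, 72-hour wells will be stained for half an hour with 2 µM calcein-AM for living bodies and 4 µM ethidium homodimer-1 for dead cells. Hoechst 33342, at 5 µg/mL, will go in 8 minutes before the end. An analyst will inspect about 100 cells per condition through all focal planes, on composites that include transmitted light.

Contingency. Should treated bodies lack Hoechst while depth-matched controls stain well, we will trial calcein segmentation without nuclear seeds or shape filters, adding bodies apparent only in the ethidium or transmitted images. Adoption will require agreement with blinded manual counts. Fragments will be pooled within each body, and nuclear areas will be tabulated with the percentages of cells having undetectable or fragmented nuclei.

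Decision. If all conditions show essentially one nucleus per cell, compounds will be ranked by nuclear counts. Otherwise, the whole series will be ranked by body counts.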